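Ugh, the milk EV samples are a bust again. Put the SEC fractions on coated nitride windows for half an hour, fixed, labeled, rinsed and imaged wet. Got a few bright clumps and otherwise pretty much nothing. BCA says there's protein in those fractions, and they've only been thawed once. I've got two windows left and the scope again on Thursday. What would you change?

My best bet is that too few EVs are attaching. BCA also detects casein and whey, which compete for the surface, and the clumps could be casein or aggregated label.

- Before Thursday, check the fractions by negative-stain TEM. If vesicles are scarce or casein dominates, repeat SEC after clearing casein at pH 4.6.
- Concentrate the earliest EV fractions about tenfold on a 100 kDa filter.
- Adsorb onto fresh polylysine for two hours in a humid chamber, then fix before rinsing.
- Spin or filter the label to remove aggregates.

Rehearse on coated coverslips with fluorescent anti-CD9 that recognizes your species, alongside a buffer control. Then use one window. If vesicles attach but remain invisible, counterstain that window with osmium, thiocarbohydrazide, osmium, uranyl acetate and lead before spending the last. Gold alone can leave bacterial vesicles faint in liquid, and the same may apply to milk EVs. The uranyl step runs overnight, so stain on Wednesday if Thursday is your only slot.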